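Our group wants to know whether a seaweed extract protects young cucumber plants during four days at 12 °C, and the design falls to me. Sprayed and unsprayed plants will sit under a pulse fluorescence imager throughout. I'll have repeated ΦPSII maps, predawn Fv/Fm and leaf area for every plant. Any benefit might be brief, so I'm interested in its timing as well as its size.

The natural first move is to image every few minutes so that nothing slips past. But saturating-pulse measurements more frequent than hourly reportedly cause substantial inhibition in chilled Arabidopsis. That observation is preliminary, its cause is unknown, and cucumber may or may not behave alike. My unsprayed controls can't settle it, because they would be flashed just as often. I might end up testing the extract against stress from my own instrument.

So I need matched plants within both spray treatments that receive the same cold and light without daytime pulses or dark periods. I'll chill everything together, since fluorescence yields shift between runs. The imaged plants will start on hourly daytime readings, which I can't assume are harmless either.

Within each treatment, I'll compare imaged and spared plants for predawn Fv/Fm, one final ΦPSII reading and gain in leaf area. If the imaged ones fall behind, I'll try a longer interval and rerun the check. I'm settling on hourly for now, and will chase briefer effects only with a faster schedule that shows no penalty in cucumber.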